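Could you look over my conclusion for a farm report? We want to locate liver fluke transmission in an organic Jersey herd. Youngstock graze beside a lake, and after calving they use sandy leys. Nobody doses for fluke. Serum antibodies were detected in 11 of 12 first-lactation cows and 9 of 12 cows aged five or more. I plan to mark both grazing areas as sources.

Results like these can begin with heifers swallowing fluke cysts beside the lake. Most of their flukes die within two years, but without treatment a few may survive and keep many cows seropositive for years. Your older positives therefore need not have caught anything on the leys.

Check each cohort's history, including dry periods. Before turnout, get numerical ELISA values for second-season heifers and both cow groups, with coproantigen tests and egg counts for the cows. Plot these by age. Moderate antibodies tapering off, with hardly any eggs, point towards persistence. Uniformly high antibodies in older cows, strong antigen results and several shedders point towards reinfection.

Those patterns come from few herds, so test your reading by following negative cows on the leys. Bleed them again at housing and collect faeces in late winter. Mark the leys as a source if they seroconvert with no other exposure. If they stay negative, report low risk for that season, focus control on youngstock, and recheck after a very wet year.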